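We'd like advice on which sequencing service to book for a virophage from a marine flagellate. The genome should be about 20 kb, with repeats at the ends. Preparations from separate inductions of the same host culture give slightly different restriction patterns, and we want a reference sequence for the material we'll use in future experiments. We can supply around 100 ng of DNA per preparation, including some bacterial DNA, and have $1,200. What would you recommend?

I'd book Oxford Nanopore sequencing at a core facility, using a PCR-free ligation library with each preparation barcoded separately. Single reads can span the whole genome, placing the end repeats and separating variants that short reads would merge. One shared MinION flow cell should fit roughly within $1,200, but get a quote.

Ask for R10.4.1 chemistry, super-accuracy basecalling, no shearing and the raw reads. Your 100 ng is below the usual input, so confirm that they will pool several low-input samples. A few hundred full-length reads per preparation is plenty, so some bacterial DNA won't matter. Measure by Qubit, use wide-bore tips and include proteinase K in the extraction, since the ends may carry bound protein.

The differing restriction patterns could mean that your host carries several integrated virophages that reactivate in varying proportions. Partial digestion or bacterial DNA could also explain them, but if the variation is real, a reference from one induction won't describe the next. Sequence the stock you'll use in future experiments, alongside two or three existing preparations. If it proves mixed, purify it by two rounds of limiting dilution with helper virus, ideally in a host that releases no virophage of its own, and resequence. DNase treatment before extraction will reduce the bacterial background.

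If your virophage is mavirus-like, free particles may not survive freezing, so secure a lasting source before booking. Add helper-free filtrate to a host with no inducible virophage, allow a week for integration, then clone the cells and freeze qPCR-positive lines. Each usually carries just one variant, which can replace the limiting dilution. Thaw one, induce it with helper virus, confirm that it yields virophage and sequence that as your reference.

Group the full-length reads by variant before building each consensus, and check the ends against individual reads, because assemblers can collapse repeats or falsely circularise the genome. Illumina reads from the same DNA, typically $100 to $200, will correct remaining homopolymer errors, so hold back 10 ng.

Low-input PacBio HiFi is the better choice if a facility will accept your amounts on a shared run, as it needs no polishing. Cheap whole-plasmid nanopore services are useful for checking later batches, but they usually fragment the DNA and can miss the ends.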